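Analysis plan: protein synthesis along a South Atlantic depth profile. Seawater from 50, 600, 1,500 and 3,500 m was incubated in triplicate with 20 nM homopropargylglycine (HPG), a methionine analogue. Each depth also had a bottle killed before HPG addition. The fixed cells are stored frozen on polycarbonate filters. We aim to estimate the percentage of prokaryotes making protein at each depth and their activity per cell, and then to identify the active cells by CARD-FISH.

Most labelled cells will be faint, so counts will depend heavily on background and click efficiency. We will therefore click with picolyl azide before any embedding. The customary agarose coat roughly doubles background if applied first, and standard azide can miss about half the detectable cells. Either would make living communities appear idle.

1. We will cut unembedded wedges from live and killed filters, omitting enzymatic permeabilisation at this stage.
2. Each wedge will receive 300 µl of fresh copper click mixture with 5 µM Alexa Fluor 488 picolyl azide for 30 minutes in darkness at room temperature.
3. Wedges will be washed three times in about 20 ml of ultrapure water and dried for 10 minutes at 37 °C.
4. Those destined for CARD-FISH will then be embedded in 0.1% low-melting agarose, permeabilised and hybridised.
5. We will lay wedges cell-side down on slides thinly coated with 3% gelatine, let them dry and peel off the membranes. This should cut background to about a third. We will compare recovery with initial counts and inspect the peeled membranes, allowing that fragments can inflate totals by 10–20%.
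6. We will image at least 800 DAPI-stained cells per replicate at one fixed exposure, chosen by starting near two seconds and checking saturation. Positives must show coincident DAPI and HPG signals, above a threshold that leaves under 2% of killed cells positive.
7. The active percentage will be 100 × positive cells / DAPI-stained cells. Cellular activity will be mean grey value × signal area / incubation hours.

Unexpectedly low counts will prompt checks of background and reagents before any biological interpretation. The 3,500 m values will be reported as likely underestimates, since undercounting can persist below 2,000 m. Support for this workflow is limited, so we will first pilot the whole sequence on spare wedges, checking that cells and signal survive CARD-FISH.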